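Artificial honey spiked with methylglyoxal delays bacterial growth, and adding catalase usually shortens the delay. This is awkward, because catalase is used to remove peroxide from real honey and so measure its contribution. Whatever the mechanism, some of methylglyoxal's activity gets counted as the honey's peroxide. In general, a difference between treated and untreated samples contains every contribution that the treatment alters.

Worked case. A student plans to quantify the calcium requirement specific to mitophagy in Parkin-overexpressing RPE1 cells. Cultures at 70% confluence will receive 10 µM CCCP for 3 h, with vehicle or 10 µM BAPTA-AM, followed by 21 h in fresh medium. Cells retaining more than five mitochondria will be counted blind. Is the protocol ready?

The estimate rests on a single treated-minus-untreated difference, and two processes can contribute to it. The steps peculiar to mitophagy correspond to peroxide, and the general autophagy machinery to methylglyoxal. BAPTA-AM can inhibit general autophagic flux at 10 µM, so the student would overstate the specific requirement. Unlike honey's two ingredients, these processes act in series, and their effects cannot simply be subtracted apart. A dose must be found that spares the shared one.

The protocol therefore needs a preliminary assay. Load vehicle or 2.5, 5 or 10 µM exactly as for the clearance experiment, with and without CCCP. Incubate paired wells with or without 200 nM bafilomycin A1 for about 2 h. After normalising the blot for loading, calculate flux as LC3-II with bafilomycin minus LC3-II without it. Expect 5 µM to inhibit clearance less strongly, with no detectable flux defect. Since that window rests on little evidence, confirm that flux remains close to vehicle before adopting it.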